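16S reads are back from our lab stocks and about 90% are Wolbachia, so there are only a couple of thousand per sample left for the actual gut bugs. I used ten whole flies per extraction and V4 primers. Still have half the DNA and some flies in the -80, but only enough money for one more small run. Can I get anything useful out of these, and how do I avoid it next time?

Yes, these are probably usable as they stand. Lab flies usually carry only a handful of common bacteria, mostly Acetobacter and lactobacilli, and 2,000 reads is enough to describe those. Remove the Wolbachia, mitochondrial and chloroplast reads, then plot rarefaction curves. If they level off, go ahead and compare composition for taxa above roughly 1%, without making claims about rare or absent ones. Check against an extraction blank if you have one, since reagent contaminants matter more when gut bacteria are scarce.

I'd hold on to the money unless the curves are still climbing or key samples fall below about 1,000 reads. Resequencing the same DNA will give you 90% Wolbachia again, although pooling only those few samples could buy enough depth. The leftover DNA is better spent on qPCR for Acetobacter and lactobacilli, normalized to a fly gene, which adds the bacterial loads that percentages can't give you.

Next time, dissect 10 to 20 guts per sample from fresh, surface-sterilized flies. Much of the Wolbachia is in the ovaries, so this should cut it substantially, though some lives in gut tissue too. Thawed flies dissect poorly, so keep your frozen ones as a backup. Before paying for sequencing, compare Wolbachia with total 16S by qPCR on a few extracts. Also collect at a consistent age and time since flipping, because gut loads drop after transfer to fresh food.

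If you must use whole flies or the existing DNA, a restriction digest that cuts the Wolbachia amplicon or a blocking oligo can help, but check that it spares your gut taxa and pilot it first. I wouldn't clear the stocks with tetracycline, as that disrupts the community you want to measure. For routine checks, plating fresh homogenates on MRS and mannitol agar is cheap, and Wolbachia won't grow on either.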